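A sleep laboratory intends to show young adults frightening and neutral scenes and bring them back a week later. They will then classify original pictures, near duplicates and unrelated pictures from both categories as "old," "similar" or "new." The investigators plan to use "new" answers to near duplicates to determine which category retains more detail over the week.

Three responses are being collected, but only one is being scored. In young adults tested immediately on scenes, "new" scoring favors neutral pictures and "similar" scoring favors emotional ones, and neither has an established claim to be correct. Should that reversal survive a week, which is uncertain, this plan would conceal it.

Report both proportion differences, calculated per person and category: P(new | near duplicate) − P(new | original) and P(similar | near duplicate) − P(similar | unrelated). Accept a shared ranking. Describe conflicting rankings as scoring-dependent, and try a forced choice between originals and their near duplicates in another group before picking one.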